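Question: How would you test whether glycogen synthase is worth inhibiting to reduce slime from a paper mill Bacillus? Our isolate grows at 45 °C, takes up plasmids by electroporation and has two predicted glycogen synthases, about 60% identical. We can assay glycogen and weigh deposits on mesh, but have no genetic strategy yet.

Best answer: You have two candidates for one reaction. Whenever that happens, a single knockout can remove most of the product while leaving the enzyme that a trait depends on. If you deleted only the main glycogen producer and slime persisted, you might wrongly dismiss both synthases.

Such a result can't exclude a family. In Acinetobacter baumannii, one polyphosphate kinase, PPK1B, can matter for polyphosphate levels but not biofilm, and its paralog PPK1A for biofilm but hardly for polyphosphate. The reason is unknown and other labs' evidence is mixed, so your Bacillus needs its own test.

Search the genome for further copies by protein similarity. Delete each separately, and measure both glycogen and deposits, retaining mutants with normal glycogen. Complement any slime defect. If none appears, make the combined mutant before giving up on the target.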